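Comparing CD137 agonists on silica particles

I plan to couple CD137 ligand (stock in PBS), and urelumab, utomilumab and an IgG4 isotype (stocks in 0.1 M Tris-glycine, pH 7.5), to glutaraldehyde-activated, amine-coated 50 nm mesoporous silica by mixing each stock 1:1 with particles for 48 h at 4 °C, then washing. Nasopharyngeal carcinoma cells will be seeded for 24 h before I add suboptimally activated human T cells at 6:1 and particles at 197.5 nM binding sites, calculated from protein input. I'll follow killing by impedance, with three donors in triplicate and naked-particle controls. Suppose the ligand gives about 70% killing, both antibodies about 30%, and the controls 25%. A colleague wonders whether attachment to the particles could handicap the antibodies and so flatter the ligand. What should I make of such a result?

Your colleague's concern could apply in the usual way, with random lysine coupling obscuring some binding sites or orienting antibodies badly. That normally costs only part of the activity, however, and display on a particle tends to help CD137 antibodies by clustering the receptor, particularly a crosslinking-dependent one like utomilumab. It is an unlikely explanation for both falling almost to background.

The larger issue is whether they attach at all. Glutaraldehyde-activated particles react with primary amines, and both Tris and glycine are standard quenchers of that chemistry. After mixing 1:1, the antibody reactions contain about 50 mM buffer amine or more. An antibody stock at 1 mg/mL would contribute roughly 0.3 mM lysine, so the buffer is in excess by a hundredfold or more. Extending the incubation to 48 hours will not recover sites that have been capped. Some antibody may adsorb or couple, but most will probably leave in the washes, whereas the ligand in PBS faces no such competition.

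Calculating 197.5 nM from protein input hides this difference, because it assumes equal retention. The controls will not reveal it either: the isotype suffers the same failure, and naked particles are just what the antibody preparations would resemble.

I would therefore read 70% against 30% as active ligand particles compared with particles carrying little antibody. It would support activity of the ligand preparation, but would not show that the ligand is the better agonist. Exchange all three antibodies into PBS by desalting or dialysis, couple them to freshly activated particles, and quench only afterwards. Measure bound protein with an assay that tolerates the buffer and particles, confirm binding to CD137, and compare titrations matched on measured binding sites. Soluble urelumab and crosslinked utomilumab would confirm that the stocks work in your assay.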